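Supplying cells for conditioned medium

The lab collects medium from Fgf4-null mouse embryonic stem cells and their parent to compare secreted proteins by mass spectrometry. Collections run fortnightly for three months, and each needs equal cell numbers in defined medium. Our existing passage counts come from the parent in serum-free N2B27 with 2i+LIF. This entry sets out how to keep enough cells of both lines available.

Keep the mutant stock in 2i+LIF with 10% fetal bovine serum, and withdraw serum only from cells destined for collection. Staying serum-free throughout seems cleaner, but over months the mutant's proliferation can fall severely, even though MEK is inhibited in both lines.

1. Use fibronectin and retain 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF, since the serum is a supplement to the normal recipe.

2. Seed collection flasks according to the mutant's latest fold expansion, because parental figures may still overpredict its yield.

3. Wash and switch to serum-free medium at least one day before conditioning starts, then change the medium again. Serum both signals to cells and contaminates protein samples.

4. Give parental controls the same serum exposure, so that carryover is not mistaken for a genotype effect.

5. If serum is prohibited in production cultures, bank early and use short runs with gentler splits, which limits the time available for slowing.

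6. Chart cumulative doublings across all three months. This precaution rests on limited observation, so its importance for our cells must be measured.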